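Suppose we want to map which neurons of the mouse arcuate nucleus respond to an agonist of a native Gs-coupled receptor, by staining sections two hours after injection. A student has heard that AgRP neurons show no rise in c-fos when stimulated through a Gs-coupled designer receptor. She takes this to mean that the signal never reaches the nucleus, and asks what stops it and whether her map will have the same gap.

The signal does reach the nucleus. Two hours after CNO at 1 mg/kg, mouse AgRP neurons expressing a Gs-DREADD have more phosphorylated CREB (pCREB) but no detectable increase in c-fos, although the receptor drives feeding for days. A Gq-DREADD raises c-fos strongly without detectably raising pCREB. CREB helps regulate the Fos gene, and the reason the two stains part company in these cells remains unsettled.

A native receptor, or a neighbouring cell type, could behave differently, so the map should begin with a pilot. Inject about three mice with agonist and three with vehicle. Let them eat freely, since a 20-hour fast itself raises pCREB in AgRP neurons. Stain adjacent sections for pCREB and c-fos, together with cell-type markers and known positive tissue. For each mouse, calculate the percentage of each cell type that is stained.

The student should treat pCREB as her first candidate and size the study on its pilot difference and variation between mice. She should call no population unresponsive for lack of c-fos, and map with that marker only where her pilot shows it following the agonist.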